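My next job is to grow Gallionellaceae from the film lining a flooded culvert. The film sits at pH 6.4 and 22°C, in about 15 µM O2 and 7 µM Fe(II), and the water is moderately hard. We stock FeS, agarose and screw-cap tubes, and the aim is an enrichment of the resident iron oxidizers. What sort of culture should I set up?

Any tube I make will be a gradient, so I need to know whether the spot where cells gather resembles their home. Trouble arises when it doesn't. Populations from well-oxygenated mats get too little oxygen in a semisolid growth band, and in liquid they probably sink with their oxides onto nearly anoxic FeS. They do better with a bare shelf beside the plug.

But a semisolid band supplies about 10–30 µM O2 and 5–7 µM Fe(II), and my film lives within both ranges. There is no mismatch to correct. I'll pour ordinary FeS plugs, add a semisolid overlay, incubate in darkness at 22°C and transfer from the band.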